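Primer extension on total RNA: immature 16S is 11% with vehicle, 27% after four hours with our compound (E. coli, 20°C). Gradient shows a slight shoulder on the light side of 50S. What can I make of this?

You have a reasonable hint of an assembly defect, but no evidence yet that the compound acts directly on assembly. Immature 16S is up about 2.5-fold, which is worth pursuing if it holds across three independent cultures.

The two observations may concern different subunits. Immature 16S reflects delayed 30S maturation, while a light shoulder on 50S suggests an incomplete large subunit. Translation inhibitors can cause both by unbalancing rRNA and ribosomal protein synthesis, and four hours allows plenty of indirect effects. Even vancomycin can give a particle near 40S after about a doubling in the cold, possibly through lysis. A primary 50S defect can also delay 16S processing, as happens in the cold without DeaD or SrmB.

Next, I'd sample at 30, 60 and 240 minutes, alongside vehicle and chloramphenicol at matched growth inhibition. Include vancomycin at 2x MIC and follow OD600 for lysis, treating a shoulder that only appears late as possible damage. Load equal A260, collect small fractions across the subunits, and run a gel and primer extension for both 16S and 23S. Intact, immature 23S enriched in the shoulder supports a precursor, whereas mature or fragmented 23S suggests damaged subunits.

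Also measure protein synthesis shortly after dosing. If precursors appear early while translation continues, you have a good case for an assembly inhibitor. For now, I'd report that the compound impairs 16S maturation, with a possible 50S assembly defect.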